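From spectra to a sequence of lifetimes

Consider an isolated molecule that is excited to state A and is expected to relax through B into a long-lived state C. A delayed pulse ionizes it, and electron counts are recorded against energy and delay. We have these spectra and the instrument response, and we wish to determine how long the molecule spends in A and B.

The counts arise from populations P multiplied by their ionization spectra σ. Before instrumental broadening,

S(E,t) = σA(E)PA(t) + σB(E)PB(t) + σC(E)PC(t).

With filling rate k1 and emptying rate k2,

PB(t) = k1[exp(−k1t) − exp(−k2t)]/(k2 − k1).

B's contribution becomes negligible if k2 greatly exceeds k1, but also if σB approaches zero. Its absence alone therefore cannot establish speed. C's rise could reveal k2, but only if cleanly resolved.

To judge σB, note that light acts on one electron at a time. Removing the excited electron preserves B's hole and thereby selects a particular cation state, B⁺. Energy conservation at B's geometry gives

electron kinetic energy ≈ E(probe) − [E(B⁺) − E(B)].

A deeper hole raises E(B⁺). Once the result turns negative, the main channel closes, however long B lives.

The procedure follows directly. Calculate each state's configuration and evaluate this expression, especially for triplets whose holes no low-lying singlet shares. Because the single-configuration picture is approximate, test negative or borderline cases experimentally. Either raise E(probe) into the extreme ultraviolet or use transient absorption, which does not depend on σB.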